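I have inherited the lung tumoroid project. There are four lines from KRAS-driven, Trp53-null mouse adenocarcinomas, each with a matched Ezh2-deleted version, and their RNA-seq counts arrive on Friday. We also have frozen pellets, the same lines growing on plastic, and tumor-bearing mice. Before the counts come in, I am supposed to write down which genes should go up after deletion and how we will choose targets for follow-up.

Which genes respond to Ezh2 loss depends on how the cells are grown. In this cancer, Hox genes rise in null monolayers but stay off in tumoroids and tumors. Null tumoroids lose most H3K27me3 peaks yet keep the mark at Hox, Sox and Nkx promoters, so a textbook Polycomb list would mislead me. My prediction is silent Hox clusters in both genotypes, with increases in lung-lineage genes that lose the mark, such as Foxp2.

I will sequence the monolayers and freshly sorted tumor cells too, computing null versus wild type separately in each system. A signature can rise on plastic and fall in 3D, and pooling could erase both effects. I also want S-phase fractions. Slower division might let EZH1 maintain the surviving sites, although that is unproven.

On Friday I will read the absolute Hox counts before any filter removes them. Silent genes get reported as unexpressed, with no interpretation of their fold changes. Whether the deletion worked is a question for blots of EZH2 and global H3K27me3.

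To choose targets, I will map H3K27me3 in the tumoroids. I will take genes upregulated in both tumoroids and sorted tumors, at log fold change above 0.5 and FDR below 0.05, and keep those whose peaks vanish or drop at least twofold. Many expression changes will have no such loss and may be indirect. Then I will restore EZH2. A methylation-dependent target should be repressed by the wild-type enzyme but not by a catalytically dead one.

Any drug idea goes into tumoroids and grafts, since monolayers can miss a vulnerability such as BET inhibitor sensitivity. I will match treatment times.

The Hox pattern rests on one mouse model, and medium may contribute along with geometry, so our own counts and maps must confirm it. I won't extend it to EZH2 inhibitors or to Eed or Suz12 deletion.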